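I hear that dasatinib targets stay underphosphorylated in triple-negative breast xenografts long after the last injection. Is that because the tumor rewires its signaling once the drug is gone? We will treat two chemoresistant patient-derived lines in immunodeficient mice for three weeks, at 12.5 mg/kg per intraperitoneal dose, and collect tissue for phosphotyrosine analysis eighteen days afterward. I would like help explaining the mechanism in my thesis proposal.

You can expect the decrease at eighteen days. With this treatment, these models show reduced phosphorylation of Src family kinases, their substrates, ephrin receptors and DDR1 one to three weeks after withdrawal, even where growth resumed during dosing.

The reason has not been established, and your explanation assumes that the drug has left the tumor. A short half-life in blood does not prove that. Residual dasatinib might still be inhibiting the kinases, or the tumors might contain less of these proteins or a different mixture of cells.

The tissue is worth analyzing under any of these explanations, so plan to divide each tumor after recording its size and the time since dosing. Flash-freeze the largest piece for phosphotyrosine profiling against vehicle tumors of the same line, reserving some lysate for total protein levels. Fix a slice to assess cell composition. Freeze a third piece for a dasatinib assay, which you need before saying that the effect outlasts the drug.

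In the proposal, state the lasting decrease as your expected result, and make its cause a question to investigate.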